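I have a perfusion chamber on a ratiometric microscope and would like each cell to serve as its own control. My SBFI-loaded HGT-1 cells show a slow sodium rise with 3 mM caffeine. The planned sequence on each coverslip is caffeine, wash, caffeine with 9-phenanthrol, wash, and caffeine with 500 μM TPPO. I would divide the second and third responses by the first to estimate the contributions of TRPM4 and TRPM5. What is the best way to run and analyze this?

Use separate coverslips with each channel knocked down. Following the same cell corrects for differences between cells, but it cannot remove signals that the drugs create.

In this line, 500 μM TPPO produces about a caffeine-sized SBFI rise without any agonist. Your third response could thus approach twice the first, although most of caffeine's effect needs TRPM5. Meanwhile, 9-phenanthrol overlaps the dye spectrally and lingers after washing, compromising both its own step and the next. Substituting nicotine would pull resting sodium down.

1. Set up TRPM4-silenced, TRPM5-silenced, mock and non-targeting cultures. Run qPCR on sister cultures, looking for transcript levels reduced by roughly half or more.
2. Perfuse separate coverslips from every group with vehicle or caffeine. Capture 340 and 380 nm excitation images, with emission near 500 nm, every five minutes through 30 minutes.
3. Subtract background and average the cell ratios to obtain R for each coverslip. Expect a change of just a few percent. Aim for six coverslips per condition in each of four or more independent preparations, and do not count cells as independent repeats.
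4. At 30 minutes, compute S = R(caffeine)/R(vehicle) − 1 for each group. The fraction lost is 1 − S(silenced)/S(control). A repeatable loss supports a role for that channel.
5. Make sure that sodium-free perfusate eliminates the rise and that histamine does not produce one. Elemental mass spectrometry is a useful confirmation, because a small fluorescence change can represent a much larger sodium change.

If you still want TPPO data, first perfuse it alone over a range of doses. Its stimulating effect is established only at this high concentration in this line. At a dose that leaves the trace flat, use four fresh sets of coverslips to compare combination minus TPPO against caffeine minus vehicle. If no such dose exists, trust the silencing, because subtraction may miss the block. A TPPO rise that persists in silenced cells points toward another target.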